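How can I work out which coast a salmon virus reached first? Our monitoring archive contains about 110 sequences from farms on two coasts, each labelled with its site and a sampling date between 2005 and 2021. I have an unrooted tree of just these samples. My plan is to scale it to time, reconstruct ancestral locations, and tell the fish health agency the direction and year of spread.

Your answer hinges on the root, since moving it changes which lineages are ancestral and can reverse the inferred direction of spread. Avoid leaving that choice to root-to-tip regression, as TreeTime's rerooting or ape's rtt would. Tips share history, which the regression ignores, so a convincing line can accompany a wrong root.

1. Turn per-site branch lengths into substitutions by multiplying by the number of aligned sites.

2. Fit the root and node ages simultaneously, for instance with BactDating: `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. This is the step that matters most. Both treedater and LSD can also search for the root.

3. Use DiagnoDating to simulate substitutions on the result. Compare branch length mean, variance, maximum and internal proportion against your data, controlling the false discovery rate. Investigate any mismatch, remembering that two coasts may mean population structure.

4. Reconstruct locations on that tree, and repeat for other plausible roots. If the source coast changes, report the direction as uncertain.

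If your downstream pipeline needs TreeTime, pass in the jointly estimated root with `--keep-root`. That combination has not been benchmarked, so rerun the check on its output.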